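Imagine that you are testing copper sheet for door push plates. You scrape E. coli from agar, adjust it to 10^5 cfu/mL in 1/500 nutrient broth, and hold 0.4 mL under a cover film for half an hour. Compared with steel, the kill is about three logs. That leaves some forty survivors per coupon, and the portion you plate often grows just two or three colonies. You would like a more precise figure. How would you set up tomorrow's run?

Use a thicker suspension. Survivors equal density × volume × 10^(−R), where R is the log reduction, so 10^8 cfu/mL should leave about 40,000. A copper-binding calculation predicts that crowded cells protect each other, yet on the metal, killing can stay roughly constant from 10^5 to 10^9 cfu/mL, perhaps because ions are replenished. Above all, keep your half hour and keep harvesting from agar, since broth-grown cells are harder to kill. The evidence is thin and laboratories disagree, so compare three densities side by side using three independent cultures.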